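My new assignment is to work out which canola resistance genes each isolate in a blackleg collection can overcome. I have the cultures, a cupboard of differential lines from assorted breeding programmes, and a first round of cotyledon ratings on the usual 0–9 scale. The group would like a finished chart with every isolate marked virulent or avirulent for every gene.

It is tempting to mark everything over 6 as virulent, but these lines differ in much more than their R genes. A background that supports resistance poorly can turn an avirulent isolate's 3 or 4 into a 7 or 8. A restrictive one can hold a virulent isolate at middling scores for a while. I need to establish what each host can tell me.

First, I will get homozygous lines with one gene apiece in a shared susceptible background where resistance shows strongly, probably the Topas introgressions. I will verify the stocks, because a cultivar name does not guarantee the genes in the packet.

Second, each isolate goes onto the parent with no R gene. Anything that fails to climb above about 8 within 14 days gets repeated, or I could mistake bad inoculum for avirulence.

Third, each differential gets several known avirulent isolates and a virulent one, from which I will set that gene's cutoff. I am looking for about 2–5 against more than 8. Using several is essential, since weakening is isolate dependent and a lone control may pass on a poor line.

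Fourth, I will record some 32 lesions from eight seedlings on days 10 and 14 and look at their spread. Lesions that hold and then give way, or a mixture of types, would make me suspect weak expression. An early reading alone can already be misleadingly high.

Finally, I will mark virulence only where a validated line is almost as diseased as the parent. Every high score from a weak or unchecked cupboard line stays undetermined until I have retested against that gene in the strong background. Clear resistance there, beside a fully diseased parent, earns an avirulent mark. Clear calls on validated lines can stand without another host.

The numerical guides come from limited work in one laboratory, so my controls take precedence. The chart will make no claims about field performance.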